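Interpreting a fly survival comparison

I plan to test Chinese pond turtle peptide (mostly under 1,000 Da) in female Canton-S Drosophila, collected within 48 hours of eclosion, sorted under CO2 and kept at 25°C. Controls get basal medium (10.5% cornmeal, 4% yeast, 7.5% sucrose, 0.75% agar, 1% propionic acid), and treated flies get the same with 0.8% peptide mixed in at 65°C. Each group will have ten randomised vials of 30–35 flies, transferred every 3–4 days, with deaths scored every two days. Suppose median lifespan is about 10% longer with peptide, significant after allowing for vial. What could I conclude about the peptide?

My first thought is whether the treated flies would simply eat less. Short peptides can be bitter, and dietary restriction can lengthen female lifespan by 10%. But restriction in flies works largely through protein, so I need to compare protein intakes. The yeast and cornmeal supply roughly 2.5–3% protein, and the peptide adds another 0.8%. Treated flies would have to eat roughly a fifth to a quarter less just to match the controls' protein intake, and less again to be restricted. That would take a strong, lasting aversion to a modest supplement in food containing 7.5% sucrose, with nothing else to eat. Mated females also tend to seek out protein. I think this explanation is unlikely, although a dye or tracer feeding assay would check it.

The same arithmetic makes me wonder about ordinary nutrition, since the peptide adds roughly 30% more protein. At 4% yeast the flies are unlikely to be seriously deprived, and extra protein from there more often raises egg laying and leaves lifespan unchanged or shorter. A simple rescue from underfeeding therefore seems improbable. A better amino acid balance could contribute, but that would be one way the supplement works, and the survival difference would still be real.

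I would conclude that this peptide preparation, fed at 0.8%, extends median lifespan by about 10% in female Canton-S flies on this medium at 25°C. The comparison supports that as it stands. It would not identify the mechanism or show that particular turtle peptide sequences are responsible. If I wanted to make that further claim, I would add a group given free amino acids of matching composition.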